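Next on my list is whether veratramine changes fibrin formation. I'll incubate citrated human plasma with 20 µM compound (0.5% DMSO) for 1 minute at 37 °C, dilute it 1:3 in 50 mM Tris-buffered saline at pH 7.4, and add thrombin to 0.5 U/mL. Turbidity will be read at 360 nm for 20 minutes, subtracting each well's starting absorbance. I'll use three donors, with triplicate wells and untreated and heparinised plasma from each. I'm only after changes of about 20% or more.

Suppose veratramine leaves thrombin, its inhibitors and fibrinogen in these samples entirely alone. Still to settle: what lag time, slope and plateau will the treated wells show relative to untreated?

After dilution, the wells contain roughly 5–7 µM veratramine, 0.13–0.17% DMSO and 0.6–1 mg/mL fibrinogen. With the clotting proteins unaffected, any difference would have to come from the solvent, the optics or the timing.

The untreated wells apparently lack DMSO, which can alter fibrin assembly at percent-level concentrations. At under 0.2%, its effect should be a few percent at most, well short of the 20% threshold. Matching the vehicle is easy, but unlikely to change the result.

Optical interference is similarly small. Veratramine has no strong chromophore at 360 nm, and baseline subtraction removes any constant absorbance. Its final concentration is only about 2–3 µg/mL, with plasma proteins helping to keep it dissolved, so precipitation could hardly compete with several hundred times that mass of fibrin.

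Thrombin at 0.5 U/mL clots citrated plasma without added calcium, with turbidity probably beginning to rise within tens of seconds. Slow loading could therefore miss the lag and subtract some real clot signal. Prompt reading and simultaneous thrombin addition to paired wells keep that error small and equal. Fibrinogen should be largely consumed within 20 minutes, and both groups start with the same amount.

The treated wells should show essentially the same lag time, slope and plateau as each donor's untreated wells, with ratios near 1 and scatter of roughly 5–10%, greatest for the lag. Adequately heparinised plasma should show a much delayed or flat trace.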